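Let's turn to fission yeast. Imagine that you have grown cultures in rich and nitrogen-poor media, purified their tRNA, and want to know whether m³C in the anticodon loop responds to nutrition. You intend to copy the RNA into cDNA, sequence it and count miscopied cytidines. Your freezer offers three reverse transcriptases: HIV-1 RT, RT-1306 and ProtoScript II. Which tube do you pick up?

Pick ProtoScript II. Many of you chose HIV-1 RT for its sloppiness, or RT-1306 for reading m¹A, but neither trait establishes what happens at m³C. There, this ordinary M-MuLV derivative reads through and leaves abundant mismatches. Give it its supplied buffer, 1 mM dNTPs and 10 mM DTT for an hour at 42 °C, followed for tRNA by 16 hours at 35 °C. Its advantage may vary with sequence and buffer, so check on synthetic m³C RNA: divide mutated read-through reads by everything reaching the site, including stops.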